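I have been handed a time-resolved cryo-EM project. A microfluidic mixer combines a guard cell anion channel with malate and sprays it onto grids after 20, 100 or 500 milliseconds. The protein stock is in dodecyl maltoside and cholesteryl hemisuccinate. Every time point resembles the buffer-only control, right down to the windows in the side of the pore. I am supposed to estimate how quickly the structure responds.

Writing "slower than 500 milliseconds" would assign a rate to a site that malate may never have reached. Cholesteryl hemisuccinate (CHS) could be sitting in those windows with its succinate on the binding arginines, holding a lipid-plugged state. It travels through the mixer concentrated in the protein's micelle, so neither extra malate nor a longer delay is a dependable fix.

I'll check for sterol-shaped density, but what I really need is a fresh stock that has never touched CHS. Before repeating the series, I'll freeze just two conditions from it, buffer alone and a long malate incubation. I'll sort old and new particles with equal effort, using a mask around the pore and windows and no symmetry. My readout will be lipid occupancy and side-chain positions, since the backbone could stay almost still.

If malate enriches an unplugged class, I can follow that class over time, without yet calling it conductive. The precedent is slim, so if the new stock behaves like the old, I'll pursue membranes and voltage.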